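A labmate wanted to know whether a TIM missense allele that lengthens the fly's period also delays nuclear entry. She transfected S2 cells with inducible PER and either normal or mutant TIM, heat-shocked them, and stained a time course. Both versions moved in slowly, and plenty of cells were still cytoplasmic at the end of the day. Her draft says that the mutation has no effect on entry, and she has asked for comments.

The conclusion is premature, because both versions may be waiting on the same scarce transport factor. TIM needs importin α1 to bring PER into the nucleus, and some S2 sublines seem to have too little. That could flatten a real difference. The evidence is mostly indirect, so she should test her own stock.

She should blot for importin α1 and repeat the wild-type time course with constitutive full-length importin α1 in one set of wells and empty vector in another. Sampling should be hourly from zero through four hours, then at six and eight. Faster or more complete entry with importin would show that capacity is limiting.

In that case, she should compare the alleles again at one fixed importin dose, retaining unsupplemented wells in case excess rescues a subtle defect. She should blind-score at least 100 cells per condition, separate nuclear from uniform staining, and compare onsets and plateaus.

Importin supply does not appear to limit the fly's period, so explaining the long rhythm will still require staining pacemaker neurons.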